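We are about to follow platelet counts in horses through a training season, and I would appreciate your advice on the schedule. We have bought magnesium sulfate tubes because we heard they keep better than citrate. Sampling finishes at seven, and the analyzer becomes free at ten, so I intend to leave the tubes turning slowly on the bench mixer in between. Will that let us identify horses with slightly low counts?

Magnesium sulfate keeps platelet counts stable only while the tube stays still. In human blood, three hours of gentle rotation causes clumping losses of about 30% in either magnesium sulfate or citrate, double citrate's standing loss, so normal samples can look mildly low. EDTA counts barely shift.

Use EDTA unless a horse's platelets clump in it. Otherwise, rack your tubes upright, inverting only at collection and before counting. Horses may differ, so first compare paired still and rotated tubes with their fresh counts, using 100 × (later − baseline) / baseline.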